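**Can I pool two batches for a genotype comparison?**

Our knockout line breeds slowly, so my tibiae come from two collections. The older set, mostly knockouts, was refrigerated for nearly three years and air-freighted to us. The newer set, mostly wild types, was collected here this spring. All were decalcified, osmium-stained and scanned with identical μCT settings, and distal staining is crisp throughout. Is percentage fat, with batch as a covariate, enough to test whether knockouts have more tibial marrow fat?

**Top answer**

You need one more variable, which is whether each tibia's wall is whole. Your older bones may have torn proximally and shed marrow. Since they are mostly knockouts, this could erase a true increase or suggest a decrease. A batch term cannot repair losses that vary from bone to bone, and percentages still include the empty cavity. Crisp distal staining survives such tears.

Review transverse slices from both collections without knowing genotype, before any contour interpolation. Make the dim cortex visible and record breaches accompanied by absent or extruded marrow, ignoring normal vascular canals.

Cross-tabulate those scores against genotype, sex and collection. Evidence for blaming storage or freight is slight, and this table will show whether your older set is actually affected. Within genotype and sex, check whether torn bones fall below whole ones proximally and in total while agreeing distally.

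Fit the proximal and total models to whole bones only. Torn bones may contribute undamaged distal regions if that agreement holds. List the regional sample sizes and plot the exclusions separately.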